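**Handout: assigning a cell of origin**

"Only neurons are labelled" is an easy misreading of thin sections from a gerbil cochlea given a synapsin-promoter vector soon after birth. Most inner hair cells can express it too, possibly owing to high local dose, but each section catches very few.

"These are fibroblasts" is equally tempting when smooth muscle actin appears in a resected zebrafish heart with regeneration chemically blocked. The stain marks activated fibroblasts in mammals, yet these extra cells lack an independent fibroblast label.

Each reading assumes that exclusivity travels with a marker into new territory.

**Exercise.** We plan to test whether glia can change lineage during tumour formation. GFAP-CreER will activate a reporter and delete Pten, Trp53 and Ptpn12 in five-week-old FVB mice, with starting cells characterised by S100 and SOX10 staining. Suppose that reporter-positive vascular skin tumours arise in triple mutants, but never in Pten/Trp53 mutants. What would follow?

**Solution.** Ancestry here rests on one promoter, which may be active in unexamined cells. GFAP corresponds to synapsin or actin, and endothelium to the overlooked hair cells. Direct endothelial transformation would be misreported as glial conversion.

Conversion does not follow. GFAP-CreER can label rare skin endothelial cells, enough for almost fully penetrant angiosarcoma after triple deletion, although the double deletion yields none. Map reporter-only mice shortly after identical induction, alongside uninduced controls. Stain head, limb and perianal skin for CD31, and search the vessels themselves for reporter, confirming candidates with confocal stacks and nuclear ERG.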